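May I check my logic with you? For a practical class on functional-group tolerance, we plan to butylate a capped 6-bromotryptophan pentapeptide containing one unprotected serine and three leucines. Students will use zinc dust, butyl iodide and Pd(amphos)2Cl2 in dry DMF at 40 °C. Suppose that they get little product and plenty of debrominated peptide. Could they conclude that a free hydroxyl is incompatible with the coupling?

The test blames one group for the behaviour of a whole molecule, most of which is hydrophobic. Whenever a test compound fails to dissolve, its reaction can falter and give by-products regardless of the group being examined. Here the leucines may keep the peptide out of solution, and the serine would be wrongly convicted. Free serine is in fact tolerated when this coupling is run in DMSO.

Low conversion with heavy debromination is typical of bromotryptophan peptides that dissolve badly in neat DMF, and solubility is probably the reason. Have the class use anhydrous 3:2 DMF/DMSO, as DMF-rich mixtures generally do better than neat DMSO. Confirm beforehand that this peptide dissolves at the class concentration, and run its alanine analogue alongside. Students should suspect the hydroxyl only if both peptides dissolve and the serine version alone fails.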